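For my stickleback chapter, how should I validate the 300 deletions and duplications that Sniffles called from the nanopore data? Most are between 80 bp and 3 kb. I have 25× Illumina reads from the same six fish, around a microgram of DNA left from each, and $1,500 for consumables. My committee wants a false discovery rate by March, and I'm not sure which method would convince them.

I'd check all 300 calls against your Illumina reads, then test a random 60 by PCR and Sanger sequencing. The random sample gives you a defensible false discovery rate (FDR), and the short reads add independent evidence for free.

Freeze your Sniffles filters first. Genotype the calls in all six fish with Paragraph and add depth with duphold, starting with DHFFC below 0.7 for deletions and DHBFC above 1.3 for duplications. Depth is noisy below a few hundred bases, and short reads often miss real variants in tandem repeats, so treat unsupported calls as unresolved. Do so even when the join looks distinctive, since Illumina can sequence such joins poorly in human DNA and may do the same in stickleback.

Draw the 60 regardless of Illumina support, in proportion to type and size, and keep the awkward loci. Test each in one predicted carrier and, where available, one noncarrier. For deletions and small duplications, put primers in unique sequence 150 to 250 bp outside the event and look for the size shift. For larger tandem duplications, use outward-facing primers to amplify the join. Check primer sites for SNPs in your reads, and try eight loci first.

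At 10 ng per reaction, you'll use about 200 ng per fish. Allow roughly $700 for primers, $300 for polymerase and gels, and $300 for Sanger, leaving $200 for repeats.

Report the FDR with an exact binomial interval. Six false calls out of 60 gives 10%, with a 95% interval of about 4 to 21%. Count a call as false only when a working assay contradicts it, remembering that the shorter allele can outcompete the longer. Give the rate with unresolved assays counted both ways.

If many loci are too repetitive for PCR, assemble their nanopore reads locally and report that evidence separately, since it isn't independent. Ask your committee to approve the scoring rules and expected precision before you order primers.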